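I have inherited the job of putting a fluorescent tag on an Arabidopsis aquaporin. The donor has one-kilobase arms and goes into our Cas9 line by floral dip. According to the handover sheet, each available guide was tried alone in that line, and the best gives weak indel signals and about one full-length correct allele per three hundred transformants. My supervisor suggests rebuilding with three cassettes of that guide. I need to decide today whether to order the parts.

Extra cassettes would worry me if one guide already gave a few percent precise knock-ins, since they can then reduce correct alleles while junction PCR still looks healthy. Our best guide cuts weakly and yields about 0.3%, so that concern does not apply. Adding copies is a reasonable next step, and I will order the parts as suggested. Evidence for a gain is slim and varies between labs, so I will dip the old construct alongside the new one and compare full-length alleles using primers outside both arms.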